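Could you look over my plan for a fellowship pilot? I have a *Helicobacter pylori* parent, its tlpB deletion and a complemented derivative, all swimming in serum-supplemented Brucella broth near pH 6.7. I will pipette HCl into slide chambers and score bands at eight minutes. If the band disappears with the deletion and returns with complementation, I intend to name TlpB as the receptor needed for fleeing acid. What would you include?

Deletion, complementation and band scoring would tie TlpB to band formation, but would give you the wrong answer about fleeing. Across several strains near your pH, cells without TlpB escape an acid point source within seconds, despite making no band after a bolus.

Spend the pilot on immediate escape. Add ΔcheW as a nonchemotactic control, the other single receptor deletions, and ΔtlpA ΔtlpD. That pair matters because in strain PMSS1 only their combined loss, and neither loss alone, abolishes escape.

Put 270 µl of culture at OD600 0.3 in a grease ring on a glass-bottom dish at 37°C. Introduce a microneedle releasing 100 mM HCl at 30 hPa, filming at 30 frames per second from 5 seconds beforehand until 20 seconds afterward. For four movies per strain, count tracks in six-frame blocks relative to baseline.

Expect the parent and your tlpB deletion to mostly empty the field in about 10 seconds. Build the fellowship aim around the genotype that keeps swimming at the tip, with the tlpA tlpD double as your leading candidate.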